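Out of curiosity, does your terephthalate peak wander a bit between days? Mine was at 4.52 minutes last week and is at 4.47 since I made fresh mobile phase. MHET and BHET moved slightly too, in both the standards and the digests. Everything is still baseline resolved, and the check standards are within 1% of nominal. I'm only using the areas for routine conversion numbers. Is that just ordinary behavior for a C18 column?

Yes, that's ordinary behavior for a C18 column. A shift of 0.05 minutes is about 1%, and a tiny difference in organic content or pH between mobile phase batches will do that. Your standards and digests moved together, the peaks are resolved and the checks are within 1%, so your conversion numbers are fine.

Just make sure the integration windows still catch all three peaks, and carry on. I'd only look into it if retention starts drifting steadily within one batch of mobile phase, the peak shapes deteriorate or the check standards fail.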